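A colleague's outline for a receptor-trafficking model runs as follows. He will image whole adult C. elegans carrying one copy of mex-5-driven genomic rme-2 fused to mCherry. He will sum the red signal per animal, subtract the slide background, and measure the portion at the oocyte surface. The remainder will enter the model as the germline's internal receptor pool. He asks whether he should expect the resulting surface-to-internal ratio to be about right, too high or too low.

Compare the intestine with that of untagged animals before calculating any ratio. Use age-matched worms and identical settings, record red and a second channel, and inspect gut cells away from the gonad. A clear excess in red alone means that tagged product is there.

As planned, expect the ratio to come out too low. Everything outside the oocyte surface is being counted as internal germline receptor. That includes gut autofluorescence, and this construct can give real intestinal signal as well, despite its germline promoter. Subtracting untagged animals would correct only the first. The model could then mistake gut fluorescence for receptor held inside germ cells.

He should measure both pools within gonad regions that the intestine does not overlap, subtracting background from matching regions in untagged worms. If he needs whole-animal totals and the gut signal is real, he should first try cDNA with synthetic introns at the same locus, then verify that gut signal is gone and rescue retained.

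For the present line, fit the model to the gonad measurements.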